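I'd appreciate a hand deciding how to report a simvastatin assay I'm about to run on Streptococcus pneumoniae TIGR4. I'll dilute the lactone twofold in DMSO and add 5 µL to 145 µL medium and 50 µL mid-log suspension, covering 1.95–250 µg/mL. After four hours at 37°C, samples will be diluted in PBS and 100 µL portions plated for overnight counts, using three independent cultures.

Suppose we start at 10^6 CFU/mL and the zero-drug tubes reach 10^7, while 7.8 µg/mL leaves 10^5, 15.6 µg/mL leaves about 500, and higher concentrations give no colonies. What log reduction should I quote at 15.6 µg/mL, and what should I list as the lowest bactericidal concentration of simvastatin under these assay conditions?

I'll start with the solvent: 5 µL in 200 µL gives 2.5% DMSO. Could that kill pneumococci? It would need to account for thousands-fold killing, yet this level is generally tolerated, and diluting the drug in DMSO keeps it constant across the series. Survival falls 200-fold between 7.8 and 15.6 µg/mL with no change in solvent. Provided the zero-drug tubes receive the same DMSO, their tenfold growth settles solvent toxicity. DMSO may help dissolve or deliver the lactone, but that is part of the stated conditions.

What about handling? Pneumococci can autolyse in spent medium or during a long wait in PBS, but these are mid-log cells with growing controls, and prompt plating should make losses small and shared. Any lactone lost to plastic or precipitation would lower exposure, so I would simply treat the concentrations as nominal.

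Could carried-over drug keep killing on the plate? An undiluted 100 µL portion at 15.6 µg/mL contains about 1.6 µg, or roughly 0.08 µg/mL if dispersed through 20 mL of agar. Surface levels would initially be higher, but appreciable continued killing is unlikely. I would include undiluted plates, which should give about 50 colonies, against only five at a tenfold dilution.

I would quote a 3.3 log10 reduction from the starting inoculum, from 10^6 to 500 CFU/mL, or 99.95% killing. The 4.3 log difference from the grown control includes prevented growth. By the usual 3 log criterion, I would list 15.6 µg/mL as the lowest tested bactericidal concentration of simvastatin lactone against TIGR4 after four hours at 37°C in 2.5% DMSO.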